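A threshold designed for ordinary examples turns away real examples that happen to be unusual.

Proteins coating algal oil droplets, for instance, are commonly identified by their enrichment in a droplet preparation over other cell fractions. In crude preparations, an abundant, authentic coat protein can show no enrichment and be discarded, possibly because contaminants dilute it while shed copies enter the comparison fractions.

Brain imaging software similarly treats dim parts of a scan as lying outside the brain. Equipment for simultaneous electrical recording can darken real cortex, which is then omitted and looks inactive. In both fields, the filter's mistakes pass for biological absence.

**Worked case**

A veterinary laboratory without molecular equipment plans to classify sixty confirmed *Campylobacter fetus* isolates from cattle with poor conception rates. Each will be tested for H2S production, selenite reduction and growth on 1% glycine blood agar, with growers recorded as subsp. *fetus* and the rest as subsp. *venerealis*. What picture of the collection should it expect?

One cutoff again controls entry to a category, so anything just beyond it will vanish from that count. Inhibition by glycine corresponds to enrichment or brightness, and a tolerant *venerealis* strain to the unenriched protein or darkened cortex. The difference is that the rejected strain receives another name, which makes the loss harder to notice. Biovar intermedius even seems to confirm that name, being positive for H2S and selenite like subsp. *fetus*. If tolerant strains are present, expect too much *fetus* and too little *venerealis*, by a margin that depends on the collection.

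Growth at 1% cannot establish subsp. *fetus*, since *venerealis* is known to tolerate as much as 1.1%. Test a range, such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, and require clear growth above 1.1%. Isolates falling short are presumptively intermedius if both other tests are positive, and classical *venerealis* if both are negative. Support for this cutoff is limited, so verify it with genetically typed controls and refer presumptive *venerealis* for confirmation.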